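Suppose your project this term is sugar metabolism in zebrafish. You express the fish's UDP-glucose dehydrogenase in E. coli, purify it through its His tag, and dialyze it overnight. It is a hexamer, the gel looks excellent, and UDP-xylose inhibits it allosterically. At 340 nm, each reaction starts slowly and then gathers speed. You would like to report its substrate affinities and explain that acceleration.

Before you explain it, ask what came along from the bacteria. The human enzyme carries out UDP-4-keto-xylose, an inhibitor that produces a lag and raises apparent Km values. Dialysis leaves it bound, and gels cannot see it. Evidence for other allosteric homologs is preliminary, so test yours.

Scan concentrated, imidazole-free protein, boil it for a minute, cool it, spin it and scan the supernatant. With a 1 cm path, supernatant A262 divided by 9,820 gives molar nucleotide. The drop in A280, divided by your protein's own extinction coefficient, gives molar subunits.

If you find nucleotide, confirm that an aliquot stays active after exposure to pH 9.2. Then, after your usual column washes, run **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak passes. Leave out glycerol, which ties up borate. This is established on cobalt, so watch for protein loss on nickel.

Elute, dialyze and boil another aliquot. Once nucleotide per subunit approaches zero, measure your Km values and see whether any lag remains to be explained.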